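The mouse line TgHoxa3-Cre is used to mark neurons born in the fifth and sixth segments of the embryonic hindbrain. It misses the back of the sixth, so neurons from there can be assigned the wrong birthplace. Examining more embryos cannot help, because a gap in a label's coverage recurs in every animal.

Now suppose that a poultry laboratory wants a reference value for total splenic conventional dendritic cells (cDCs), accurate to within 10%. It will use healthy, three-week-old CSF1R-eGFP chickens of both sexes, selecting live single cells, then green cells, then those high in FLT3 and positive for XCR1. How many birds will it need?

That calculation assumes that the green label finds every cDC. Any it skips will, like the unmarked neurons, be absent from each replicate, and more birds will only tighten the estimate around too low a value.

About a fifth of these cDCs do show little or no green, although they display just as much CSF1R protein as the rest. That is twice the permitted error. The cause is unknown, but whereas the mouse work calls for another line, this needs only a change of gates.

The laboratory should count FLT3-high, XCR1-positive cells among all live single cells, and calculate its sample size from the variation in pilot counts made that way. The green fraction should be recorded afterwards for each bird, with no fixed correction applied.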